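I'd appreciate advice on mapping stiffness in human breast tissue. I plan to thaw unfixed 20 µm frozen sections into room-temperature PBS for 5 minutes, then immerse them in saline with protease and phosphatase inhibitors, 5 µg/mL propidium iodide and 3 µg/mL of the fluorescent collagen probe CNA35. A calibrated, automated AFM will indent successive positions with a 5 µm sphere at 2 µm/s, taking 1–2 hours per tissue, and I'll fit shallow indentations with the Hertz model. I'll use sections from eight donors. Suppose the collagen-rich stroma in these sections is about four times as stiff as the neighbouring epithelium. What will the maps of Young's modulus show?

I'm comparing two tissue types with the same probe in the same bath, so a spring-constant error should scale both moduli equally and leave their ratio alone. What I need to examine are errors that could affect them differently.

The glass beneath the section is one candidate, because softer epithelium indents further at a given force and feels the support more. Taking the sphere as 5 µm in diameter and the fitted depth as roughly 0.5 µm, I get a contact radius of about 1.1 µm. Against a thickness of 20 µm, that implies an overestimate of roughly 5–10%, with an even smaller difference between the regions. That cannot hide a fourfold contrast.

Time is another, since successive positions are probed at different ages after thawing. Freezing has already permeabilised the cells, so epithelium might lose protein and soften faster than the collagen network. To erase or seriously distort the contrast, though, the differential change would need to approach twofold or more. With protease inhibitors, room temperature and only 1–2 hours, I expect much less. Neighbouring stroma and epithelium will also often be measured minutes apart. Revisiting the first positions at the end would reveal any drift.

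I also wonder whether the stains could stiffen their respective targets. CNA35 at 3 µg/mL is only about 0.1 µM and binds noncovalently, while propidium iodide labels nucleic acids. Neither is a fixative, and I see little reason to expect a large mechanical effect.

I expect the maps to show stiff regions following the CNA35-positive stroma and softer regions over the nucleus-rich epithelium, with a ratio of typical moduli near four. Individual fibres will make the stroma patchy, boundaries will show intermediate values, and absolute levels will vary among donors. Those values will describe thawed sections at this indentation speed.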